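An inhibited protein is still present, and its remaining activity can be substantial. The drug LDN-193189, for example, eliminates SMAD1/5 signalling in cells given the growth factor BMP, but only reduces it in cells given TGF-β, possibly because a second receptor contributes.

Likewise, large T protein suppresses the damage regulator p53 well enough to immortalise mouse fibroblasts. Under prolonged, severe DNA damage, p53's target genes nonetheless rise, probably because enough gets activated. Success in one context doesn't certify another.

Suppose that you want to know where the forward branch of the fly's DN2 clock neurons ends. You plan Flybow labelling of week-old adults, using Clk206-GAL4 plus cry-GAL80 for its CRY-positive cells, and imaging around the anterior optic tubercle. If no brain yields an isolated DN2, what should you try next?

This plan also trusts one inhibitor across several contexts.

- GAL80 matches the drug and large T.
- Different neuron groups match the different stimuli.
- Unwanted fluorescence matches the surviving response, and exaggerates the DN2 arbor.

GAL80 can silence one group expressing its namesake gene and spare others, probably because protein levels differ. Here the fifth LN goes dark, while s-LNvs and DN1as persist.

Rather than dissecting more brains, inventory the somata with anti-PER, retaining every parental type until observed unlabelled. Exclude the known s-LNv and DN1a arbors. Mixed labelling can mislead you about whether DN2 fibres enter the tubercle or stop short, so confirm the endpoint with a narrower split-GAL4 line and a bright reporter such as 20xUAS-6xGFP.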